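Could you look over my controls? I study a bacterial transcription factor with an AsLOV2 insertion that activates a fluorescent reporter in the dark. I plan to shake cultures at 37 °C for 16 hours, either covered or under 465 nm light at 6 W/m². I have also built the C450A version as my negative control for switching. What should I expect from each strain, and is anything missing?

Expect both strains to lose output under the lamp. Removing the cysteine blocks adduct formation, but prolonged illumination can still produce a lit-like state, probably by reducing the flavin. Your dose is 6 W/m² × 57,600 seconds, or about 350 kJ/m², which is enough even in aerated cultures. A drop of tenfold or more is a sensible first guess for C450A, borrowed from how strongly heat inactivates such hybrids.

Make the insert-free transcription factor your negative control for switching, and add a strain lacking the factor to establish background. Grow everything at 37 °C covered, 37 °C lit and 41 °C covered. The last condition shows what the off state looks like without light. Put a probe in a spare lit culture to rule out heating.

Normalize fluorescence to density and divide the covered 37 °C value by each treated value. Real switching takes the hybrid toward background while the insert-free strain remains bright.

If you still want a C450A control, try shorter exposures and verify that it stays unresponsive. No safe duration has been established.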